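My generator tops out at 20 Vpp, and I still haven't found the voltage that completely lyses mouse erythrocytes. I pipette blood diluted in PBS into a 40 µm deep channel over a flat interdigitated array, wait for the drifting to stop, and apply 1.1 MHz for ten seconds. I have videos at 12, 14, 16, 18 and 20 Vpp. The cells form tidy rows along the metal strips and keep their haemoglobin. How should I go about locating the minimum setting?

Those rows form because negative dielectrophoresis pushes resting cells onto the weak-field strip centres. Your generator may suffice once flow carries them across the edges.

Pump continuously at 1–2 mm/s, apply 20 Vpp, and wait several transit times (channel length divided by speed). Look for cells entering but none leaving or accumulating, and confirm that they return with the power off. Step down about 1 V at a time until survivors exit. Repeat at other speeds, since faster flow needs more voltage. Keep the outlet well below 50 °C.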